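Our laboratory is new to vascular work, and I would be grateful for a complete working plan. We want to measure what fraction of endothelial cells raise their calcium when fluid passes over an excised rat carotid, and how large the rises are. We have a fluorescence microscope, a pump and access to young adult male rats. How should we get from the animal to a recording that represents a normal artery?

The usual approach is to use whichever pentobarbital is on the shelf and trust any artery that responds to acetylcholine, but this can approve badly suppressed tissue. After euthanasia with Pentoject, rat carotid endothelium gives almost no calcium response to flow, even when washed, while some nine in ten cells still respond to acetylcholine. The agonist probes only its receptor and later events. One possible explanation is that Pentoject blocks flow-triggered release of the cells' own acetylcholine, a step you bypass by supplying it.

Begin, therefore, with an approved CO₂ overdose. Euthatal, a different pentobarbital brand, is a working alternative at 200 mg/kg intraperitoneally.

Have fresh saline ready at pH 7.4, made with (mM) 145 NaCl, 4.7 KCl, 2 MOPS, 1.2 NaH₂PO₄, 5 glucose, 2 pyruvate, 0.02 EDTA, 1.17 MgCl₂ and 2 CaCl₂. Peaks are roughly a quarter smaller without pyruvate, but it is no antidote to Pentoject.

Open and pin the carotids, then load them with 5 µM Cal-520/AM, 0.02% Pluronic F-127 and 0.35% DMSO at 37 °C for 30 minutes. Rinse, and allow 30 minutes of equilibration at room temperature. Mount each artery face down on 200 µm spacers in a 1.5 cm wide chamber. Acquire images at 10 Hz while perfusing at 1.5 ml/min, repeat after 20 minutes, and finish with 100 nM acetylcholine.

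An artery that ignores both stimuli needs checking for damage or poor loading. For one that ignores only flow, verify perfusion and pyruvate, make sure you are using CO₂-killed animals, and then investigate shear and the preparation.

Schedule your first rats for CO₂, expect responses to both stimuli, and take your cell fractions and amplitudes from the arteries that show both.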